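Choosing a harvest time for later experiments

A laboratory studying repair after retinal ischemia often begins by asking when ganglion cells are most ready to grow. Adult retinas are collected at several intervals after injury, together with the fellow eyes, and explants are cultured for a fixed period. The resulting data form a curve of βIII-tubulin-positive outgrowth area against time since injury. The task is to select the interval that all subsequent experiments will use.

The peak of this curve may mark the greatest glial migration. Müller cells and astrocytes leave explants in larger numbers after ischemia, and a subset stains for βIII-tubulin. Selecting by area can therefore commit a whole project to an interval with no added axon growth.

Rebuild the curve before choosing. Co-stain size-matched explants for GFAP and nuclei at every interval. On coded images, draw a complete contour 200 µm beyond the tissue and count the slender, continuous fibers crossing it that contain tubulin but lack GFAP. Use confocal sections to retain axons lying on glial processes. Average about five to eight attached explants for each retina, and plot the injured-minus-fellow-eye difference against time. Choose the interval from this plot, allowing for its uncertainty.

Beside it, plot external GFAP-positive area divided by explant area. An interval at which tubulin area and migration rise while crossings stay flat offers no good evidence of improved regrowth. Axons and glia can also increase together, in which case the counts support the choice.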